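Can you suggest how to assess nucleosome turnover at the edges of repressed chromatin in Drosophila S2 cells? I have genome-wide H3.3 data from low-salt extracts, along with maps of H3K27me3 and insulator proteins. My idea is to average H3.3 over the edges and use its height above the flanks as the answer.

Domain edges are where low-salt H3.3 can mislead you in S2 cells. At dCTCF-bound edges and several other classes, its average peaks while metabolic labeling of new histones drops. At GAGA factor sites, they climb together. An amount alone doesn't give a rate.

Sort the edges by proteins bound within 1 kb, then average S2 labeling across each group and its flanks. Display nucleosome density too, since sparse nucleosomes could lower that signal. Describe your peak as enrichment, and address turnover with the labeling and density profiles.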